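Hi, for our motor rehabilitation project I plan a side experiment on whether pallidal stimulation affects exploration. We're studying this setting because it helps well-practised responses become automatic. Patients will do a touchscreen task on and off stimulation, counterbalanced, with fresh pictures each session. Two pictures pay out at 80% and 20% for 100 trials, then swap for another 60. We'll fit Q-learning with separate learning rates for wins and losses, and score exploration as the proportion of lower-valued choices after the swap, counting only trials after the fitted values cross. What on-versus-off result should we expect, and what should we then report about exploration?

I need to work out what a lower-valued choice means here. After 100 trials, choosing the 80% picture is well practised. Once the contingencies swap and the fitted values cross, that same picture becomes the lower-valued one. With only two options, every choice I count as exploration is then essentially a choice of the old favourite. Yet we are studying this setting because it helps practised responses become automatic, so stimulation could raise the score simply by strengthening a habit.

Counterbalancing and fresh pictures deal with order and carryover, but this habit forms within each session. Motor benefit should affect both pictures about equally, so that worries me little. Does waiting for the crossing protect me? It removes trials on which the model thinks the old picture is still better, but a habit is precisely a response that persists after its value has fallen. Separate learning rates do not solve it either. A low loss rate could absorb some persistence and delay the crossing, changing which trials I count, but the model has no term for repetition independent of reward. Whatever remains will look like exploration.

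I could add a choice-history term, although one reversal gives little leverage for separating it from slow learning and decision noise. Counting only switches would not be clean either, since a return to the old picture could be a habitual lapse. The design needs an exploratory choice that differs from the practised one.

If the setting promotes automaticity in this task as intended, I expect a higher score on stimulation than off, with a serious risk of calling perseveration exploration. I would report that result as more choices of the previously rewarded picture after reversal, compatible with stronger habit, and make no claim that exploration increased. Since exploration is our question, I would change the task before running patients, using three or more options with drifting payoffs so that sampling an uncertain alternative can be distinguished from repeating a favourite.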